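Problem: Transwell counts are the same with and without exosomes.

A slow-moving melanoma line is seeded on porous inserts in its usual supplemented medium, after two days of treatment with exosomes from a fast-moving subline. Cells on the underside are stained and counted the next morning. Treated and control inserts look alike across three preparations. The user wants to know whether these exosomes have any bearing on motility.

Most people first raise the exosome dose. That may achieve nothing, because the cells' own exosomes and the medium's growth factors could already be driving a maximal response. Lower the background, then try to restore movement.

1. Titrate GW4869, an inhibitor of exosome biogenesis, trying 10–20 µM. Choose a dose that lowers vesicle release per cell and preserves viability throughout. Without one, this test is uninformative.
2. Prepare four groups with matched DMSO: vehicle plus plain liposomes (A), vehicle plus donor exosomes (B), inhibitor plus liposomes (C), and inhibitor plus donor exosomes (D).
3. Give 10 µg/mL exosomal protein from untreated donors during pretreatment and again at seeding. Keep the inhibitor present on the inserts.
4. Make D − C your main comparison, and test (D − C) − (B − A) across independent experiments.

More cells crossing in D than in C, with B resembling A, means the exosomes support migration when the recipients' supply is reduced. It does not show that they accelerate untreated cells. Evidence for this approach is limited to a few spheroid cultures, and saturation is unproven. GW4869 also alters ceramide metabolism, so check with RAB27A knockdown.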